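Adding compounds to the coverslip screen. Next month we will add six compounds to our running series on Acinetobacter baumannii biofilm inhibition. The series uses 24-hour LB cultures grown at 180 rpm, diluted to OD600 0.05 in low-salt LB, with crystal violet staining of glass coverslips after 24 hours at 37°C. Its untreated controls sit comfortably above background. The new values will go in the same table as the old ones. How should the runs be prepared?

1. Keep growing starters at 180 rpm. Leaving them still is the remedy for thin biofilm, since it gives much more biomass on glass at the same inoculum density. This series already has enough signal, and switching would break comparability with its earlier entries.
2. Use the established medium, vessel, volume and culture age, so that old and new compounds meet the same conditions.
3. Include the usual untreated coverslips and blanks, since each run needs its own baseline. Calculate inhibition as before and add the six compounds to the table.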